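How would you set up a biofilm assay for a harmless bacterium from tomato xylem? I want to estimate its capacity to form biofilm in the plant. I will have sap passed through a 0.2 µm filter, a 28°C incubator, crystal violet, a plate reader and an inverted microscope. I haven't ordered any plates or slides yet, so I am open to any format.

People often worry first about other bacteria in the sap, but your filtration deals with that. The open choice is the container, and in any adhesion assay the container is part of the treatment. Organisms adapted to one substrate may barely register on whichever one is convenient. Yours lives against cellulose-rich walls, and ordinary glass or PVC can badly understate biofilm in sap, probably because neither offers anything similar.

Build a wall mimic into the assay from the start:

Buy glass-bottomed wells and prepare carboxymethyl cellulose coupled to dopamine, which anchors it. Apply it at 0, 5, 10 and 20 mg/mL in water, with 20 µL of 1 M NaOH per mL. Leave overnight at 37°C and rinse three times. The top concentration is the best bet, but the evidence is slim and your strain may need none.

Inoculate sap and rich medium at OD600 0.1, incubate for 24 hours, and measure growth. Give every combination a cell-free blank, because the positively charged dye may bind the negatively charged coating.

Stain with 1% crystal violet for 25 minutes, wash three times, and measure the stained fraction of at least ten fields. Repeat with independent cultures, and keep the coating that puts cultures furthest above their blanks.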